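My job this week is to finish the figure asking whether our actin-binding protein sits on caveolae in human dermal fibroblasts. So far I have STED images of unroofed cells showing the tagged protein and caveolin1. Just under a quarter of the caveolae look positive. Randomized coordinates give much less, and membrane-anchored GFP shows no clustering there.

I would see this with a real subset, but also with a protein on the clathrin pits that caveolae often touch. Neither of my controls accounts for such neighbors. So I'll stain new sheets for all three proteins and judge caveolae one at a time, looking for signal over background within about 75 nm of each center. Those lying over 100–150 nm from a clathrin edge matter most, and I'll move that unproven threshold around. Unless they beat chance and a parallel sample of clathrin-associated dynamin2, my legend won't say "caveolar."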